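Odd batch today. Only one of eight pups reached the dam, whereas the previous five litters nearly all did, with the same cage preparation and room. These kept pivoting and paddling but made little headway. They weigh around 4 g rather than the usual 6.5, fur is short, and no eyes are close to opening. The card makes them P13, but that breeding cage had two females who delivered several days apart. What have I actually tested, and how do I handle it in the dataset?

You've almost certainly tested the younger female's litter, at roughly P7 to P9. The weight, short fur and pivoting all fit, so the result reflects immature locomotion, and the dam may not have been their mother.

Check the birth records and look for larger pups from the other litter. Eye opening, usually around P12 to P14, will date these to within a day or two. Weigh them daily too, and if they aren't gaining, involve the vet, as they could be underfed.

Exclude the whole litter from the P13 analysis, including the successful pup, for unverified age and maternity. Keep the data and report the exclusion, applying the same rule to every litter. Any retest should stay separate, and in future I'd separate pregnant females before delivery.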